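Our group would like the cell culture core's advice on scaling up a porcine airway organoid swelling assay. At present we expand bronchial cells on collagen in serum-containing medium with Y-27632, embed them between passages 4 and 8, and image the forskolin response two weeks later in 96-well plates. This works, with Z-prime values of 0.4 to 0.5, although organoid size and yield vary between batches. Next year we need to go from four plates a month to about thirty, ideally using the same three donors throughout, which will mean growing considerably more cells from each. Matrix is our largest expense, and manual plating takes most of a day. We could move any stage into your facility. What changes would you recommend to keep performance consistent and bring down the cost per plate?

We would start with a fixed-passage bank for each donor, then automate plating in smaller matrix volumes. Simply passaging further risks losing CFTR response.

1. Freeze master stocks at P2 and single-run working vials at P4 or P5. At 2,000 cells per well, 360 plates need about 70 million cells, so bank twice that.
2. Keep your medium, since serum-free media may not sustain pig cells. If you need to go well beyond P8, expand at 2% O₂ from your earliest stock, then grow organoids at ambient oxygen with 10 µM Y-27632. Long feeder-free expansion at ambient oxygen can give normal-looking cells whose organoids disintegrate. When this begins is uncertain, so compare both expansion conditions for each donor. If yield is inadequate, try irradiated 3T3-J2 feeders. Confirm swelling at your highest intended population doubling.
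3. Seed counted, strained single cells to even out size. Microwell aggregation is worthwhile if variation persists.
4. Test 4 to 5 µL droplets in 50% matrix, and reserve one lot for the year. Consider 384-well plates once that works.
5. Plate from a chilled reservoir with an electronic multichannel, moving to a cooled dispenser if time still limits you.
6. Normalise each well to its starting area, and include vehicle, forskolin and a reference donor in every run.

Banking, mycoplasma testing, plating and any low-oxygen expansion are the best stages to move to us. Before switching, compare old and new processes over three runs with all donors, aiming for Z-prime of at least 0.5 and judging cost per passing plate.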